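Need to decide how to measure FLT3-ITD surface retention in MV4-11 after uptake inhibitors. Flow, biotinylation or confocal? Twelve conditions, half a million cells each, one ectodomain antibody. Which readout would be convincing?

Flow is your best option, provided the antibody recognises native FLT3. Half a million cells is marginal for biotinylation, and MV4-11's thin cytoplasm makes confocal better for illustration than quantification.

- Split each sample, staining half live on ice for 30 minutes and half after fixation and permeabilisation, so you can distinguish redistribution from receptor loss.
- Include Fc block, a fixable viability dye and an FLT3-negative control. Overnight quizartinib at 10 nM should raise surface FLT3 as a positive control.
- Collect 10,000 live singlets and report background-subtracted medians relative to vehicle across three experiments.

To demonstrate retention itself, label key conditions cold, wash, warm for up to 60 minutes with inhibitor present, then detect the remaining surface antibody with a secondary. Slower loss than with vehicle is the convincing result.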